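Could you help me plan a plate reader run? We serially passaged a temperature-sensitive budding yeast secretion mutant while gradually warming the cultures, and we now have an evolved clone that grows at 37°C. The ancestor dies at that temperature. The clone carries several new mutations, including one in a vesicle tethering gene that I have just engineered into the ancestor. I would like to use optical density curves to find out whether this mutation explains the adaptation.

Plan several runs at closely spaced temperatures. Passaging selected all the clone's mutations together, and growth at 37°C may require more than one. Your engineered strain could therefore give a flat curve there even if its mutation really improves secretion.

First, run the ancestor at 37, 36.5 and 36°C, continuing until weak growth appears. That is where a small benefit should become visible. Half a degree can matter, but you must find the offset for your own strain.

Next, commit to testing every step between that threshold and 37°C. Each plate should hold the ancestor, the evolved clone, independent engineered lines and the clone with the mutation reverted. Include wild type with and without the mutation to measure its cost. Keep inoculum and shift timing constant, check the actual well temperatures, and scatter strains across positions because readers can heat unevenly.

Compare growth within each temperature and report every run. Rescue confined to cooler runs indicates partial suppression, and stronger growth of the clone suggests additional contributors. Discard the candidate only if reversion has no effect and the engineered lines show no benefit even near the threshold.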